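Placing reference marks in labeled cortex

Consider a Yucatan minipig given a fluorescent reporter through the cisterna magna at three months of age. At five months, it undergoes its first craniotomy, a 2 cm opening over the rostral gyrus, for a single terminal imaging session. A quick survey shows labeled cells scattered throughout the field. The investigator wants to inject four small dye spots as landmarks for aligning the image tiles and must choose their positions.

Distribute the spots evenly, avoiding vessels and keeping each within reach of the objective. Grouping injections medially is useful when an opening in a growing pig must be revisited weeks or months later, because the remodeling skull can cover lateral sites in the meantime. Here, the two months of growth passed before any hole existed. The opening is cut, marked and imaged in one session, so it frames the same cortex throughout. Place one spot in each quadrant, record the positions on a vessel photograph, and collect the tiles.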